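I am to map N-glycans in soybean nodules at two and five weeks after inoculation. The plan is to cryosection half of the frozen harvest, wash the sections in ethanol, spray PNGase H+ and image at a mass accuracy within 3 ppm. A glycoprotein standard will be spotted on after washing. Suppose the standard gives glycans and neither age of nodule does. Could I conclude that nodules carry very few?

A dead enzyme would be anyone's first thought, but the digested standard rules that out. What the standard escapes, though, is the tissue's history of being washed and dried with its proteins unsecured. Molecules treated that way can leave the section, or stay where an enzyme cannot get at them. Either would make my nodules look poorer than they are, and I would be reporting a preparation failure as biology.

Frozen soybean nodule sections can indeed give no annotatable N-glycans, where fixed ones give a couple of dozen. Those two explanations are likely but untested, and other labs have mixed results, so I need my own comparison.

I will put intact nodules from the remaining half into 10% formalin for 24 hours and embed them in paraffin; their having been frozen is acceptable. I'll cut 7 µm sections, dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3. The slides then go straight into the desiccator, with no water exchange, to preserve the acidity that PNGase H+ needs. If these show glycans and parallel cryosections don't, the blank came from the preparation.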